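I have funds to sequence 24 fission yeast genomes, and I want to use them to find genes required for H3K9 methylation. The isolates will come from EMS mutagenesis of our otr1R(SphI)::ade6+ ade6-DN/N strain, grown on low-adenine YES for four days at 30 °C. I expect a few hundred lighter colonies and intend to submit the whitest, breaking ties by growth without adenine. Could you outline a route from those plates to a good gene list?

The ade6-DN/N in your genotype changes which isolates deserve sequencing. With this deletion, cells lacking all H3K9 methylation are pink, although they are faint pink to nearly white with ade6-m210. Taking the whitest 24 could exclude the very genes you want. Some chaperone mutants are nearly white in your background while retaining subtelomeric heterochromatin, and some transcription mutants look similar.

1. Establish the target color first, because labs get differing results. Streak the parent, clr4∆ in the same reporter and allele background, and a native ade6+ strain on one plate under your screening conditions.

2. If clr4∆ is clearly pinker than the ade6+ strain, collect colonies of its shade. Otherwise, collect all pale ones. Freeze anything whiter than the control as a separate set, which may hold other real silencing factors.

3. Restreak beside the controls and drop your tiebreaker, since chaperone mutants can outgrow clr4∆ without adenine. Check growth on rich medium instead. The near-white chaperone mutants are slow and temperature-sensitive, so start with healthy isolates and keep the rest.

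4. Measure reporter RNA by RT-qPCR. Some pinks will not be true hits, and a white colony can have a silent reporter if misplaced heterochromatin has switched off a pigment gene.

5. Measure tlh or cenH transcripts alongside clr4∆ and an RNAi mutant. Both transcripts rise strongly with general heterochromatin loss. RNAi mutants are pink too, but usually keep these loci silent, though they sometimes express tlh.

6. Run H3K9me2 ChIP at dg and tlh, relative to act1. Complete loss gives background at both. Expect RNAi mutants to keep the mark at tlh and about a third to half of the wild-type signal at dg.

Spend your sequencing slots first on confirmed desilenced isolates that have lost the mark at both sites.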